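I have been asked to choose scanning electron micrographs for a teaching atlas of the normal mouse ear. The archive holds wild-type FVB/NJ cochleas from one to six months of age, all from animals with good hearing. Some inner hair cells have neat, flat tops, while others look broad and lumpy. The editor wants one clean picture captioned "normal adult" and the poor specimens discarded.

I should sort by age before discarding anything. In this strain, healthy cuticular plates can expand and acquire a knob by around four months, so a single young picture could teach readers to mistake age for disease. I will compare animals within each age at matching cochlear positions. Where lumps remain doubtful, I will request radial transmission EM sections, looking for an unbroken, evenly dense plate. Confirmed normal forms get separate panels labeled by age and strain. The evidence is limited to one colony, so my captions will not generalize to all mice.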